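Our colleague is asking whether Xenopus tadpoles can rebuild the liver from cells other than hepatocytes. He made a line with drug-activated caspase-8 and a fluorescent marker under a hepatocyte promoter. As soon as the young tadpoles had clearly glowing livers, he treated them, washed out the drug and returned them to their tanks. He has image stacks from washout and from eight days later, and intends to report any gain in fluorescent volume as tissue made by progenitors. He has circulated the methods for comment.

The main thing to revisit is the age at treatment. Fluorescence shows that some cells express the transgene, but a rapidly growing liver may also contain immature cells that will express it only after washout. Even a remnant of a few percent can multiply and mask progenitor activity. His two time points cannot exclude this, because debris clouds the first, and partial and complete ablations may have converged by the second.

I recommend repeating the work as follows.

1. Label untreated tadpoles with EdU for 48 hours at successive ages, under the intended rearing conditions. Find when the labeled fraction of hepatocytes drops.

2. Run pilot ablations on either side of that drop, with an exposure established for this line. Use the later window if it gives cleaner loss.

3. Take samples at washout and every second day through day 8, supplying EdU over the preceding two days. Express treated volume as a fraction of the volume in age-matched controls.

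4. Assess completeness around days 2–4, once dead cells have had time to clear. Use a nuclear reporter to distinguish cells from protein aggregates, and confirm loss by qPCR for the promoter's own gene and a second hepatocyte marker.

5. Look for reporter-positive, EdU-positive cells up to day 4. If they are plentiful, try older tadpoles. A higher dose cannot reach cells that lack the caspase.

6. Stain with an independent progenitor marker to reveal cells the hepatocyte reporter misses.

This advice comes from zebrafish acinar cells, where waiting until 7 days post fertilization makes ablation virtually complete. That age will not transfer to frogs, and the principle itself needs testing in liver, which is why the pilots matter. Escape through late expression is also still an inference. He will need permanent lineage tracing before stating firmly where new hepatocytes originate.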